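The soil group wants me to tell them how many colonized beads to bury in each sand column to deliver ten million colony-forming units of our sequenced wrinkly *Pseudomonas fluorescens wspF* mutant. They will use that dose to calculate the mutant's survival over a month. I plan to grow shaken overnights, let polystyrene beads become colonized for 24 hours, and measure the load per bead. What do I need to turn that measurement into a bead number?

Dividing the dose by the total load would assume that everything on the bead is wrinkly. Yet a sequenced *wspF* culture can yield roughly a third smooth colonies after one shaken overnight and a day on beads. That figure comes from bench observation of one clone whose starting purity wasn't measured, so I need my own counts for the calculation. Otherwise I could overstate the dose and make survival look worse than it is.

1. I'll grow three overnights, each in 2 mL Queen's B medium with two 7 mm polystyrene beads, at 28°C and 150 rpm.
2. I'll sonicate each for 10 seconds at 30% amplitude, then dilute and plate a sample to see what goes in.
3. I'll dilute each overnight 1:100 into fresh medium with two beads and grow it for 24 hours under the same conditions.
4. I'll vortex one bead in phosphate-buffered saline for 2 minutes, dilute the suspension, and plate on half-strength T-soy agar.
5. I'll count smooth and wrinkly colonies separately at both stages. The whole answer depends on this step.

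Wrinkly colony-forming units (CFU) per bead equal wrinkly colonies × dilution factor × suspension volume ÷ plated volume. Suppose a bead carries three million CFU, of which two million are wrinkly. The total would suggest that four beads are plenty, when the dose requires five.

Staining the spare bead won't help, since crystal violet colors the whole population's cells and matrix. I should also keep the unit as CFU, because a wrinkly clump makes only one colony however many cells it holds.

I'll send the soil group wrinkly and total CFU for both inoculum and harvest, and set the bead number at ten million divided by the mean wrinkly CFU per bead, rounded up.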